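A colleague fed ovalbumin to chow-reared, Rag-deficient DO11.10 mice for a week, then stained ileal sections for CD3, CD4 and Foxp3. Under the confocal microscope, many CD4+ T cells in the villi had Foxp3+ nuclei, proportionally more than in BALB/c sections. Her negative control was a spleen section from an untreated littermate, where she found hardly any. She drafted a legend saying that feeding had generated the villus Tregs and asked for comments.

The figure needs ileum from that untreated littermate. Mice of this strain that have never received ovalbumin can exceed wild type in the Foxp3+ share of gut CD4+ T cells, while the thymus has essentially none and the spleen very few. The receptor probably cross-reacts with food or microbial antigen in a tissue where TGF-β and retinoic acid encourage conversion. Her images might therefore look much the same without feeding.

I recommend these revisions.

First, section the ileum, thymus, spleen and any other reported tissue from several untreated littermates, using identical staining and thresholds. Score epithelium and lamina propria separately. Findings differ between facilities and the supporting data are thin, so only these slides can show whether her colony has the background.

Second, rear litters on chow and on purified casein diet, ideally from before weaning, and compare each diet with and without ovalbumin. Expect some Tregs to remain on the purified diet.

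Third, report cells per square millimeter beside the percentage, and obtain total counts from digested tissue. A villus with few T cells can give an impressive ratio.

Fourth, do not raise the threshold to erase positive nuclei in controls. Check whether the cells stain with the clonotypic antibody KJ1-26, are missing from the thymus and are scarcer on purified food.

Fifth, avoid using a Helios or Neuropilin-1 channel to settle origin. Background cells can look thymic by both, and by Treg-specific DNA demethylation too. CD101 is merely suggestive, so inspect the thymus.

Sixth, to support the word "generated," transfer sorted naive Foxp3-negative cells into congenically marked hosts and compare donor cells with and without feeding. Her current design cannot separate conversion from expansion.

Finally, any claim of tolerance requires an ovalbumin challenge, since resident Tregs may fail to prevent inflammation. For now, the legend can say only that Tregs are present in fed mice.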